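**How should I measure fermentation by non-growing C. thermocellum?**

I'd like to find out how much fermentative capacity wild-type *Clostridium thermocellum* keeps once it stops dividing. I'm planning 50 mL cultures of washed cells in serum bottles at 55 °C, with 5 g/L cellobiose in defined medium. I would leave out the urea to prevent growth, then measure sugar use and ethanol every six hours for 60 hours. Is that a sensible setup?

Keep the urea and limit sulfur instead. In the setup you describe, fermentation starts well, then winds down after roughly 24 hours and leaves about half the sugar. Most of your time course would show a response to nitrogen starvation, which is easy to mistake for the capacity of non-growing cells. Loss of the ammonium that activates glycolytic enzymes is one untested explanation, and loss of enzymes or viability is another.

Cells short of sulfur stop growing and go on fermenting. Here is how to prepare them.

1. Make the medium without sodium sulfate and with a tenth of the usual cysteine, which is 0.01 g/L after the cut. That also removes most of your reductant, so deoxygenate carefully. Don't compensate with sulfide or any other bulk sulfur source.
2. Wash growing cells anaerobically to clear away sulfur, and inoculate to an OD600 of about 0.6 to 0.7. Run complete-medium and sugar-free controls.
3. Let the cells double about once. Time zero is when the OD flattens.
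4. Measure glucose every time, as the cells release it, particularly at 55 °C. Subtract half the moles of glucose released from the moles of cellobiose consumed, and use the result for all rates and yields.
5. Give rates for successive intervals, because they still fall quickly at your temperature. Expect plenty of lactate beside acetate and ethanol, and present the results as those of sulfur-limited cells.

This advice doesn't rest on a direct comparison of the two media, so include one to settle which suits your assay. Wash a single culture free of urea and sulfur sources and split it between them, aiming for similar OD at arrest and enough cellobiose to last beyond 60 hours. Compare glucose-corrected rates per biomass at equal intervals after arrest.

Should the urea-free cells keep going throughout, you can use them. Should both sets fade with sugar to spare, finish earlier or try low sulfur at 45 to 50 °C, where activity declines more slowly. If the urea-free cells alone stall, go with sulfur limitation.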